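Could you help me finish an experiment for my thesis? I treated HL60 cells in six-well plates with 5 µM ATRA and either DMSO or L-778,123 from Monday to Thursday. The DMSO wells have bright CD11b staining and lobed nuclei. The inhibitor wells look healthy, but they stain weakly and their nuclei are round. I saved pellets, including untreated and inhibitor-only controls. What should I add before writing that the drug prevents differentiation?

Hold that conclusion, because uninterrupted L-778,123 produces both of your observations even in cells that are differentiating. Let your pellets decide. Run RT-qPCR for ITGAM, ITGB2 and JAML against a reference you have shown to be stable. Strong induction over both saved controls, resembling ATRA plus DMSO, means differentiation is under way. Your claim holds only if that induction fails.

Next week, repeat both ATRA treatments, but wash everything out on Tuesday, at 24 hours. On Thursday, look for surface CD11b and respiratory burst as confirmation. Expect the drug-exposed nuclei to stay round even when those appear.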